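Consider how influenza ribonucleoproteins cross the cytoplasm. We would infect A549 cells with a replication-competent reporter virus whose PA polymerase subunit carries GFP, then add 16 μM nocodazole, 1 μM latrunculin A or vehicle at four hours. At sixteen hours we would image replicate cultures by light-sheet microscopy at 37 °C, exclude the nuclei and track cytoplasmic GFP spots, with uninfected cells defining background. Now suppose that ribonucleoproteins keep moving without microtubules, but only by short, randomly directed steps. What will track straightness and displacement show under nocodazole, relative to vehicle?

Let's draw two tracks. In vehicle, a ribonucleoprotein pauses and jiggles, but also makes directed runs along microtubules. Under nocodazole, by our supposition, it takes only short random steps. Displacement is the distance from start to finish, and straightness is that distance divided by the path length. For N steps of similar length, a directed run's displacement grows with N and its straightness stays high. A random walk's displacement grows only with the square root of N, so its straightness is roughly one over that root, or about 0.2 for 25 steps.

Now we should ask whether our spots really are ribonucleoproteins, since the GFP is on PA, which can exist apart from genome segments. Free PA or a lone polymerase carries one fluorophore and diffuses quickly, so it mostly contributes haze. Trackable spots at sixteen hours are much more likely to be groups of exported ribonucleoproteins. To overturn the comparison, PA aggregates would have to make up a large share of the tracks, and nothing here suggests that they would. Uninfected cells don't test this, but it is an unlikely explanation.

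We also need to consider track length, because short random tracks can look fairly straight by chance. Four steps give a straightness of roughly 0.5. Nocodazole tracks would have to be much shorter in duration than vehicle tracks to hide the effect, yet slower spots are generally easier to follow. Comparing equal time windows takes care of it.

So we expect both straightness and displacement to be lower under nocodazole than with vehicle. The clearest change will be the loss of the long, straight tracks, with a smaller shift in the medians because many vehicle spots also pause or wander. Neither measure will fall to zero, and the spots will still accumulate appreciable path length while making little net progress.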